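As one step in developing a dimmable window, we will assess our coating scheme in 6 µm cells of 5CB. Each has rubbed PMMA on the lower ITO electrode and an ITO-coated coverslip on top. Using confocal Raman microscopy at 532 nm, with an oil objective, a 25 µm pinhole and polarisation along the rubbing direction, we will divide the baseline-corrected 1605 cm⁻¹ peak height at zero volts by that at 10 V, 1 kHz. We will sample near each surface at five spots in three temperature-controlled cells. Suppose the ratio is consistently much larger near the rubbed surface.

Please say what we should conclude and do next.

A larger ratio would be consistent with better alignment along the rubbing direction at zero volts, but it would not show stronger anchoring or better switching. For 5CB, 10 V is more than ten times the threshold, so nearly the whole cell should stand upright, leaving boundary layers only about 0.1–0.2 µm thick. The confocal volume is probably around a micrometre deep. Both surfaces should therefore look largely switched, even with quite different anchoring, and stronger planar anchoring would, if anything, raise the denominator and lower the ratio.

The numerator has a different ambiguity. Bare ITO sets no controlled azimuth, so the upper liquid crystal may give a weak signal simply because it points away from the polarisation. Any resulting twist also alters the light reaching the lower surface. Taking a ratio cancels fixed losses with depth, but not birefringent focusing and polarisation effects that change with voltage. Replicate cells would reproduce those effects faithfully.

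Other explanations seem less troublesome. PMMA contributes little at this wavenumber, and the 1 kHz drive limits ionic screening. The optical effect remains, so what in each spectrum could report collection efficiency without reporting orientation? A polarisation-insensitive band of 5CB itself would do, because it shares the focal volume as switching changes the refractive index and shifts the focus. Its identity cannot be reasoned out from your setup. Measurements on this material, though few so far, indicate that 625 cm⁻¹ serves, which you can confirm by rotating the polarisation on an untwisted, aligned cell and seeing that it stays steady.

Record both bands at every depth and voltage, and compare the off/on ratios of the 1605 cm⁻¹ height divided by the 625 cm⁻¹ height. If the gap disappears within the propagated noise, it was optical. If it persists, the sampled regions probably do reorient differently. Poorer alignment on bare ITO may be real and still explain little of the raw gap, so make no coating decision until you have the normalised values.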